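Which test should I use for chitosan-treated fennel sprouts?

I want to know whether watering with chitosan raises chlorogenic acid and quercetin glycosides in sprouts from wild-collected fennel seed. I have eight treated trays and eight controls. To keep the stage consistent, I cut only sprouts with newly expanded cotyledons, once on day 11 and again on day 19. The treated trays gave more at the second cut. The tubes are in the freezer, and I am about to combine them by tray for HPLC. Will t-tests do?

Best answer: Leave the two cuts in their own tubes. Fast and slow sprouts can be chemically quite different at an identical stage, and a treatment can affect one group while barely touching the other.

Your heavier second cut makes this especially important. A combined sample measures C = (1 − w)E + wL, where E and L are the first-cut and second-cut concentrations and w is the second cut's fraction of dry mass. Suppose L were three times E. Moving w from 0.2 to 0.4 would then raise C by nearly 30% with neither concentration changing.

Freeze-dry, weigh and analyze every tube. Model each compound with chitosan, cut and their interaction, plus a random tray effect, and compare treated with control within each cut. Report w as well. If you want a tray average, compute C with both the tray's own w and the control mean w. The gap shows the contribution of the shifted harvest.

Support for this comes from a small amount of work on salted melon, so let your separate cuts show whether it holds for fennel.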